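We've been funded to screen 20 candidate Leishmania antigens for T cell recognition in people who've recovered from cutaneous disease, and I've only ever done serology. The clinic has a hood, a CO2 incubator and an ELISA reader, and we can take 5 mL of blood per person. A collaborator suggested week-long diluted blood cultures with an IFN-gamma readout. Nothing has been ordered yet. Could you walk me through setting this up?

Your collaborator's suggestion suits your equipment, and the whole screen needs under 2 mL of blood per person. I'd do it this way.

1. Order sodium heparin tubes (EDTA blocks the response), RPMI with glutamine and antibiotics, sterile round-bottom 96-well plates, PHA and a human IFN-gamma ELISA set. No added serum is needed.
2. Order the candidates as recombinant proteins. Peptide pools can give little or no IFN-gamma in week-long blood cultures, probably because they degrade, so you could miss good antigens. Request low endotoxin, ideally below 0.02 EU/µg, because contamination creates false hits. Include a known antigen and an irrelevant protein made the same way, and obtain soluble Leishmania antigen, preferably from the local species.
3. Prepare triplicate wells containing 100 µL at twice the final concentration. Start with final concentrations of 5 µg/mL for candidates, control proteins and PHA, and 10 µg/mL for soluble antigen. With medium controls, that makes 75 wells. Freezing batches of plates at -80°C saves time on clinic days.
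4. Keep blood at room temperature and, within four hours, dilute it 1:5 in RPMI and add 100 µL per well, giving 1:10 final.
5. Incubate for seven days at 37°C in humidified 5% CO2, with sterile PBS in unused wells to limit evaporation.
6. Collect about 150 µL without disturbing the cells, and freeze in two aliquots, preferably at -80°C. Pooling triplicates saves ELISA plates. Expect to dilute the positive controls.

Pilot with about five recovered and five unexposed people, testing 1, 5 and 10 µg/mL. Soluble antigen should clearly separate the groups. If responses are weak, try blood at 1:5 final. The peptide problem isn't seen everywhere, so before placing the full order, compare the known antigen as protein and peptides, overnight and at seven days.

For the main screen, 30 to 50 recovered people and 20 unexposed controls is a reasonable start. Subtract each person's medium value, fix the positivity rule beforehand using the controls, and rank antigens by responder frequency and magnitude.

If proteins are hard to make, use 15-mer peptide pools overlapping by 11, at 1 to 2 µg/mL per peptide, in overnight whole blood or isolated PBMC instead. Don't rank candidates across formats. Confirm the best hits by ELISpot or intracellular staining at a partner laboratory, since NK cells also make IFN-gamma.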